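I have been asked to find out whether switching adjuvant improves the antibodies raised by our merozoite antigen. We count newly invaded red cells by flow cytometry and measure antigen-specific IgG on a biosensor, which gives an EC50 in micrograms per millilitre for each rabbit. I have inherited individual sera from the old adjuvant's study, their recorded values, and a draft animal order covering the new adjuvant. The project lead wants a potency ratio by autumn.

My first thought is to run old and new sera through the cytometer together. That handles instrument drift, but adjuvant would still be inseparable from cohort. Identically vaccinated rabbit cohorts can differ two- to threefold in potency per microgram of specific IgG, enough to invent or conceal an improvement. The evidence is narrow and the cause unknown, so I cannot count on matching the breed.

The order therefore has to grow. I will randomize one delivery among new adjuvant, the original regimen and negative controls, with one facility and the same dosing period and bleed interval. I will choose n per group so that t × s × √(2/n) is well below the log of our equivalence margin, where s is the between-rabbit standard deviation of log EC50 and t is Student's critical value.

My geometric mean ratio and confidence interval will use only these rabbits. The inherited sera will run separately on the same plates. If their values have moved, I suspect measurement or storage. If they hold but differ from the fresh old-adjuvant group, I suspect cohort or vaccine lot.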